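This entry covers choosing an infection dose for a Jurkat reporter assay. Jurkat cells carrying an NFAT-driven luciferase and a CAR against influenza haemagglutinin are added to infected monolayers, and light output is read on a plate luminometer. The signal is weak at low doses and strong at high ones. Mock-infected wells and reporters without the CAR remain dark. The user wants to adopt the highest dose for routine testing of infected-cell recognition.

Run the reporters with purified virions and no monolayer before settling on a dose. Haemagglutinin projects from the particles too, and the reporter lights up wherever the CAR meets enough antigen. The brightest wells may simply hold the most free virus. Mock infection removes both stimuli at once, and washing misses particles released afterwards.

1. Start with 50,000 reporters per well and zero or 0.5–8 infectious units per cell. Read at your usual time.
2. Treat irrelevant-CAR and CAR-negative reporters identically, and confirm responsiveness with anti-CD3/CD28. A virus response restricted to the haemagglutinin CAR indicates particle recognition. This varies by system and has to be tested.
3. Quantify virus in the monolayer supernatants by RT-qPCR at every dose, then compare with virion-only wells at matching genome counts. Similar light output means particles could explain the signal. Do not subtract the readings, since the stimuli may not add together.
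4. Confirm cell recognition through surface staining of unpermeabilised targets and specific lysis by primary CAR T cells.

Meanwhile, record the signal as a response to haemagglutinin on cells, virions or both.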